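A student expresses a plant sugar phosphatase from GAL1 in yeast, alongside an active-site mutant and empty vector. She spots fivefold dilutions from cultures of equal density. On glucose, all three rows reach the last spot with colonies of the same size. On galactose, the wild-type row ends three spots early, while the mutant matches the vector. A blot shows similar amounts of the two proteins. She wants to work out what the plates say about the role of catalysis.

Start with what a cell experiences. Total activity is roughly E × a, where E is the amount of enzyme and a is the activity per molecule. Growth suffers when this product exceeds some tolerance T. A mutant retaining a fraction r of the activity delivers E × a × r.

Glucose makes E small but not zero, and galactose makes it far larger. For a very potent enzyme, wild type can exceed T on glucose, and even the mutant can exceed it on galactose. The induced rows would then look alike, and the informative comparison would move to glucose.

Here, wild type matches the vector on glucose, so leaky activity lies below T. The mutant matches the vector on galactose, so whatever activity it retains also lies below T. Only induced wild type crosses the threshold, and the ordinary galactose comparison holds.

Each spot receives one fifth as many cells as the previous one, so a shift of k spots represents about 5^k. She should report roughly a 125-fold growth difference on galactose, which, with comparable protein levels, supports catalytic dependence.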